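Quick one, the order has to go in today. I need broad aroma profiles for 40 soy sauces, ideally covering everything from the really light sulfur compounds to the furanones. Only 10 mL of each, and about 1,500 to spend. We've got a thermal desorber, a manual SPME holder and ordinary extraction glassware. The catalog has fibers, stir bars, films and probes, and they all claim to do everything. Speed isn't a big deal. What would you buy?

I'd buy SPME fibers for your existing holder and spend the rest on standards and a small solvent extraction. No single sampler covers that range well, because light sulfur compounds need headspace sampling while the polar furanones mostly stay in the sauce.

Order three 50/30 µm DVB/CAR/PDMS fibers for general profiling and, if the price allows, Carboxen/PDMS for better recovery of the lightest sulfur compounds. Make sure they're the manual versions. Allow roughly 800 for fibers, 300 for 20 mL vials, caps and a narrow SPME liner, and 400 for dichloromethane, sodium sulfate and standards. Prioritize Furaneol, HEMF (homofuraneol), methional and dimethyl sulfide, with 2-octanol as the headspace internal standard and ethyl maltol for the extracts, provided your sauces don't contain it.

For headspace, run duplicate 2 mL portions, saturated with salt to even out differences between sauces. Equilibrate for 15 minutes at 40 °C, extract for 30 minutes, and desorb at about 250 °C, or 280 °C for Carboxen/PDMS. For the furanones, dilute 3 mL with an equal volume of brine and extract three times with 3 mL dichloromethane, centrifuging to break emulsions. Dry, concentrate gently to about 200 µL and inject, ideally on a wax column. That leaves 3 mL, enough for a separate sulfur run.

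I'd skip steel-cored probes, which can miss methanethiol even with carbon coatings and may inflate polysulfides. Plain PDMS stir bars recover furanones poorly. HLB/PDMS films are the best alternative if you need to avoid solvent, and would use your desorber, but expect weaker furanone recovery than with extraction.

If trace methanethiol is a priority, put some fiber money toward films and glass-jacketed PDMS stir bars, which pair surface area with capacity. Hang one of each over 3 g, unstirred, for 150 minutes at 40 °C, then desorb them together. Results vary between labs and may not carry over from fruit, so check a sauce spiked near 10 µg/kg.

Practice on a supermarket sauce first, then run it every eight to ten samples to track fiber drift. Do the headspace work as soon as each sample is opened, and treat methanethiol from fibers as qualitative, since some becomes dimethyl disulfide on them.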